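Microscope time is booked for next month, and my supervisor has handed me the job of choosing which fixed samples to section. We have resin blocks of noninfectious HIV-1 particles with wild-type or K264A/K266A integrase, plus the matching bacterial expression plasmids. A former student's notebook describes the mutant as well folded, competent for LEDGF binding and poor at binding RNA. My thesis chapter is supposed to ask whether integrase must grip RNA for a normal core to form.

What else uses those two lysines? INI1/SMARCB1 does, and replacing them weakens its binding roughly as much as RNA binding. Good folding cannot exclude that. Neither can LEDGF binding, which survives even in W235E, a mutant that loses nearly all INI1 binding.

So protein work comes before sectioning. I'll titrate the wild-type GST-tagged C-terminal domain to find subsaturating Alpha conditions at about 100 mM NaCl. Then I'll compare biotinylated TAR and His-SUMO-INI1 183–304 side by side, dividing each background-subtracted mutant signal by the background-subtracted wild-type signal. W235F will show what keeping both partners looks like, and W235E will show losing both. I'll also check that each partner competes with the other.

The evidence for K264A/K266A comes only from the isolated domain, so I should do a full-length pull-down myself.

Unless INI1 binding matches wild type and W235F within replicate noise, these blocks cannot single out RNA. They are still worth imaging to ask whether the surface matters. R269A/K273A also loses both partners, so an RNA-specific chapter would need independent evidence.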